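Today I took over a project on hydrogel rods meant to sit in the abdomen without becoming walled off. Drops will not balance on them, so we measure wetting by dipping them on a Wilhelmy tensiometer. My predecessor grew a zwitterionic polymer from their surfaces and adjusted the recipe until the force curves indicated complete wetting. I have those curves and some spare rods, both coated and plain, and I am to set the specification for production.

A tensiometer has the same blind spot as a sessile drop. It can give an excellent reading on an overgrown brush whose rough surface attracts more scar than a plain rod would. Tuning for complete wetting may have selected exactly that kind of layer.

I will base the specification on topography. I can scan hydrated rods with an optical profiler, subtract the cylindrical form identically from each scan, and require that coating adds no RMS roughness.

If the present rods are several times rougher, I will coat new ones with sacrificial initiator dissolved in the bath. Repeat units per chain are approximately conversion × [monomer]/[free initiator], so 500 mM against 50 mM should hold them near ten. That makes a film only nanometres deep. Its force curves may resemble those of plain rods, which means I need surface spectroscopy to establish that it is there.

Support for short brushes comes from limited mouse work. Before freezing the specification, I will ask for capsule histology on coated and plain rods.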